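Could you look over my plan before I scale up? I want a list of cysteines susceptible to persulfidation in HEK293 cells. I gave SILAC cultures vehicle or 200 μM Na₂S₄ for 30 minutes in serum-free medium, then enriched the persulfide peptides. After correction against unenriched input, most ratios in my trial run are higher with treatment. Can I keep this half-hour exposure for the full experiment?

Your donor is Na₂S₄, a polysulfide, which modifies reduced thiols directly. Short exposures are a concern with NaSH or Na₂S, which can leave nearly all sites unchanged. Those salts need piloting beside polysulfide because labs get mixed results, including unexplained gains in total signal in other cells after 1 to 24 hours. Your broad rise is the expected polysulfide response, so keep the exposure. Run four replicates with label swaps and your existing correction. List cysteine peptides quantified in at least three that rise at least 1.3-fold, with p ≤ 0.05 in a one-sample t-test of log ratios.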